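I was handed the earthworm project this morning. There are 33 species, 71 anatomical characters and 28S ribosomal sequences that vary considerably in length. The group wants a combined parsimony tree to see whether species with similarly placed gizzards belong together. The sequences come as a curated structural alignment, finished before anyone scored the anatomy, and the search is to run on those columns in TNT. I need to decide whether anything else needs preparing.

Could the anatomy pull these nucleotides into agreement with it? That happens under direct optimization, where length-variable fragments are realigned for each candidate tree and molecular conflict can disappear into new gap placements. But TNT will score the columns I give it, and those were settled without the anatomical scores. A site that contradicts the gizzard grouping will go on contradicting it throughout the search. I therefore have no fragments to constrain. I'll concatenate the matrices, run the ordinary parsimony search and calculate support as planned.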